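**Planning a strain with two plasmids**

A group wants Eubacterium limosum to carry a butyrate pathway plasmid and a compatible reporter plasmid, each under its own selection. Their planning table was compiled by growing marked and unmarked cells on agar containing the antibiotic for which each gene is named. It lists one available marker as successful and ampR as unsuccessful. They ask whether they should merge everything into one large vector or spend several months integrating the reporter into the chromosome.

Each entry in such a table arises from one gene meeting one drug in one medium, so the marker shortage may be illusory. Despite failing on ampicillin agar, ampR can work with carbenicillin or in liquid. Before redesigning, compare marked and control cells with both drugs, on agar and in broth, across 0.5–50 µg/ml. Use 5 µg/ml increments around 15–25, the approximate and thinly documented window for carbenicillin plates. Verify any dose that stops only the control using fresh transformants, a no-DNA control and a plasmid check. If selection holds alongside the first antibiotic, both plasmids can stay.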